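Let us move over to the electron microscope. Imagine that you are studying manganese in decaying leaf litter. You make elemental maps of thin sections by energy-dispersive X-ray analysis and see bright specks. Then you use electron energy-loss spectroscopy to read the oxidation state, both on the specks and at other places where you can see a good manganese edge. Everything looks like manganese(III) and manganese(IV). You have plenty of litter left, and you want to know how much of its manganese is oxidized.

Now, why could you see an edge at those other places? They had enough manganese. You may simply have compared large deposits with small ones. Manganese spread thinly through the litter gives no usable edge, yet it could be most of the total, and it could be manganese(II). More good-looking spectra will not find it.

The comparison you need is specks against bulk. Keep matched litter frozen, record XANES with a broad beam, and run the same reference compounds on both instruments. Take your overall answer from the bulk fit. Then ask whether any mixture of your local compositions can reproduce it. If none can, suspect a missed pool, or changes caused by preparation or the beam.

Also put your points on the map's brightness histogram, allowing for thickness, and calculate what share of the net manganese counts falls in the range you sampled. If it is a quarter, then three quarters of the manganese is uncharacterized. Without bulk data, report only those locations and their loading.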